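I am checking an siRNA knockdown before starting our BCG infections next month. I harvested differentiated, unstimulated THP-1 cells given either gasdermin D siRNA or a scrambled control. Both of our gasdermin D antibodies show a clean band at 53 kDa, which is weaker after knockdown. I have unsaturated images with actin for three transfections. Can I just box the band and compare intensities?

Yes, you can. Extra care is needed when measuring cleavage in mycobacteria-infected cells, because two fragments can crowd together near 30 kDa, and picking the canonical one requires an LPS plus nigericin reference alongside. You are measuring the full-length protein at 53 kDa in resting cells, so that ambiguity does not arise. Subtract background, normalize each band to actin, and divide the knockdown value by its scrambled control. One minus that ratio is the fraction of protein lost. Report it for each transfection, together with the mean.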